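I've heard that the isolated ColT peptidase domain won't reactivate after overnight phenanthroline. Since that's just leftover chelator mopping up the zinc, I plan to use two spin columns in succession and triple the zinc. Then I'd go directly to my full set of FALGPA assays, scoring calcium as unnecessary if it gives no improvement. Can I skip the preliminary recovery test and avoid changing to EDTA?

Your shortcut depends on the words "just leftover chelator," and that cause hasn't been established. Phenanthroline might survive desalting and capture the added zinc. It might instead bind zinc in the active site and permanently distort the surrounding residues. In that case, extra columns and zinc would accomplish nothing, and you would score calcium as unnecessary using protein that couldn't respond.

The route known to work for this domain is EDTA followed by zinc and calcium together. Laboratories have had differing results, so keep the recovery test and include your idea within it.

1. On the first evening, put enzyme into 10 mM EDTA, 10 mM phenanthroline or buffer without chelator. Equalize the solvent and refrigerate at 4 °C.
2. The next morning, desalt all three into pH 8.2 buffer containing 250 mM Tricine and 400 mM NaCl.
3. Make four samples from each at 0.1 mg/ml. One gets no metal, one 10 µM ZnCl₂, one 10 mM CaCl₂ and one both. Give them 30 minutes at 4 °C.
4. Follow FALGPA cleavage at 25 °C, preserving those metal levels in the cuvette. Define the unstripped sample with both metals as 100%.
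5. Look for increases over each no-metal sample, which will itself retain appreciable activity. After EDTA, expect little from single metals and up to around fourfold from the pair.
6. If the phenanthroline sample stays flat with both metals, apply your second column, titrate zinc with calcium present, and lengthen the incubation.

Should step 6 restore activity, carryover or poor reloading becomes the likely explanation. Should it fail, suspect lasting damage of undetermined cause. Neither outcome makes calcium dispensable.

This costs one night and a dozen initial assays. Plan the full series with EDTA, and switch to phenanthroline only if your test shows that activity returns after it.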